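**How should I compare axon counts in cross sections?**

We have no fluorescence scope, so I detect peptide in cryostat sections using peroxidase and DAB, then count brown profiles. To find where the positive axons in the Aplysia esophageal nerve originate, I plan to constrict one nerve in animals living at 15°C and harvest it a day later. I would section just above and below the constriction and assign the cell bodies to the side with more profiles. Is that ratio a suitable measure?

Change the harvest to 72 hours first, then change the denominator. DAB sections reveal the same stored peptide as fluorescent whole mounts. After one day, disconnected axons can remain fully positive, and after two their loss is unreliable. Their disappearance probably follows degeneration, so rapid transport gives you neither the right schedule nor a guaranteed buildup.

Tie tightly enough to sever the axons, and retain the opposite nerve as a control. On day three, fix both together. Section at several levels along each segment and at matching control levels, keeping DAB development identical.

For each side, calculate:

**Fraction retained = positive profiles in the tied nerve / positive profiles at the matching control level.**

A drop on the ganglion side implies largely peripheral cell bodies, and a drop on the gut side implies central ones. The connected side may stay near one. Your original ratio cannot distinguish depletion from accumulation.

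The timing has only qualitative support, so check normal left-right variation, include a later harvest, and confirm the source with biocytin backfills and immunostaining.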